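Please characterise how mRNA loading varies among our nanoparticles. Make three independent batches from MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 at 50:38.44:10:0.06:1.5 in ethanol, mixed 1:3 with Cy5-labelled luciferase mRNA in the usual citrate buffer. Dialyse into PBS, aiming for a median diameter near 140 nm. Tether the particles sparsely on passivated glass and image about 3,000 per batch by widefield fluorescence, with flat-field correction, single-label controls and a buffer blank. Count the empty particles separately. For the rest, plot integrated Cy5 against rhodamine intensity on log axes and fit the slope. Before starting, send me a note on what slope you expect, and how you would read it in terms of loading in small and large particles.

The slope depends on what rhodamine is measuring. If mRNA fills particles at constant concentration, Cy5 scales with diameter cubed. Rhod-DOPE is a phospholipid with a bulky, charged headgroup, so I expect it to favour the surface and scale more nearly with diameter squared. That gives a slope of 1.5 with no difference in loading density at all. However, these particles have lipid-filled interiors, and if the dye mixes throughout, the same uniform loading gives 1.

A slope of 1.3 could therefore mean that large particles are richer in mRNA, if the dye reports volume, or poorer, if it reports area. Three batches would reproduce that ambiguity faithfully, and neither the single-label controls nor a median diameter would resolve it.

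Other distortions concern me less. Rhodamine self-quenching is unlikely at 0.06 mol%, and a 140 nm particle should still carry several hundred dyes, so noise should flatten the fit mainly at the dim end. Sparse tethering limits chance overlaps, while flat-fielding removes the correlation from uneven illumination. Energy transfer to Cy5 could dim rhodamine in loaded particles, but a constant fractional loss only moves the intercept. It would bend the slope if it varied with size, which a calibration on the loaded particles themselves would absorb.

I expect a slope between 1 and 1.5, probably towards the upper end, though I am only moderately confident about where the dye sits. I'll run the imaging as specified and also track an aliquot of each batch diffusing freely, obtaining individual diameters alongside in-focus rhodamine brightness. Multiplying that brightness-versus-diameter exponent by the Cy5 slope gives the scaling of cargo with size. Among loaded particles, a product near three means equal mRNA per volume, above three means large particles are more densely loaded, and below three means small ones are.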